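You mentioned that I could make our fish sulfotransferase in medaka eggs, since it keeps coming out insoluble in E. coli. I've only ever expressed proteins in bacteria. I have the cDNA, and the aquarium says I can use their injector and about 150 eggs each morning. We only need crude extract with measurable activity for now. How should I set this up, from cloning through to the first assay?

I would inject an ef1αA expression plasmid into the yolk and assay pooled whole eggs after one day. Cytoplasmic injection is the usual route in medaka, but with this promoter the yolk is easier and can give severalfold more activity. Assuming yours is a cytosolic sulfotransferase, this is a reasonable first run:

- Clone the ORF with a Kozak sequence between the medaka ef1αA promoter and SV40 polyA in a Ds transposon plasmid, adding a small tag for westerns. Prepare endotoxin-free DNA.
- Mix it at 10 ng/µL with 100 ng/µL capped Ac transposase mRNA, a little ef1αA GFP plasmid and 0.05% phenol red.
- Collect eggs just after spawning, remove their filaments and inject 2 to 4 nL at the one-cell stage. Practice for a morning first, as the chorion is tough.
- Try 60 eggs in the yolk, where about a third will die, and 45 in the cytoplasm to check the gain for your enzyme. Give 45 GFP alone, since eggs may have their own sulfotransferase activity.
- Incubate at 28°C for 24 hours, discard dead eggs and check fluorescence, which should be mainly in the yolk after yolk injection.
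- Crush fluorescent eggs whole, at about 40 per 50 µL cold 50 mM Tris, pH 7.5, with 1 mM DTT and protease inhibitors. Spin at 15,000 g for 10 minutes and collect beneath the oil.
- Assay with 20 to 50 µM PAPS and your substrate at 28°C, including a no-PAPS blank. Try several substrate concentrations, because substrate inhibition is common.

If activity is missing, blot supernatant and pellet. For weak expression, try transfected HEK293 cells, since switching to capped mRNA is unlikely to raise the yield.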